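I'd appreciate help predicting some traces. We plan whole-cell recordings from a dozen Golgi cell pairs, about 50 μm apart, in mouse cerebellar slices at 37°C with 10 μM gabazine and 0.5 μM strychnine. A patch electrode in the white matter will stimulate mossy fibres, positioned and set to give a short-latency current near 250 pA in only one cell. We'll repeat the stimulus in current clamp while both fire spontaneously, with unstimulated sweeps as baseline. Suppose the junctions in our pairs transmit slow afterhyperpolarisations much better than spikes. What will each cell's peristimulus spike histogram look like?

A synaptic current near 250 pA should often bring a spontaneously firing Golgi cell to threshold. Its spike and afterhyperpolarisation both spread through the junctions, but the brief spike is strongly attenuated while the slow hyperpolarisation passes comparatively well. The partner therefore receives a small spikelet followed by a longer inhibition. Even a millivolt or so can delay a pacemaking cell approaching threshold, and neither gabazine nor strychnine blocks this route.

Direct activation of the Golgi axon could masquerade as mossy fibre input. However, that axon ramifies in the granular layer, and focal white matter stimulation is unlikely to reach it. An antidromic action current would also be distinguishable from a synaptic current during setup. Another possibility is that disinhibited granule cells excite the partner disynaptically. Input strong enough to overwhelm the inhibition should appear as later inward currents in voltage clamp, and is unlikely with such restricted stimulation.

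The directly driven cell should show a sharp peak within a few milliseconds, followed by a pause lasting roughly one spontaneous interspike interval. Its partner should show mainly a dip below the unstimulated baseline, starting slightly later and lasting roughly tens of milliseconds to a hundred or so. A small early peak from the spikelet may precede it. The dip will generally be shallower than the driven cell's pause and clearest in strongly coupled pairs. Both histograms may then show a rebound or damped oscillation, as reset or delayed spikes cluster, before returning to baseline.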